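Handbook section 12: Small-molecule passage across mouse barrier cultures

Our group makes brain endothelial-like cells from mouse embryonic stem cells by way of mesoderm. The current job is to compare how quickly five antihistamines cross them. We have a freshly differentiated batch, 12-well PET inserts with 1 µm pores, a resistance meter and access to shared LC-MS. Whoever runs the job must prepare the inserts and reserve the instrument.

1. Reserve day 7 or 8 after seeding for transport, with LC-MS afterwards. These cells tighten over about a week. The 48-hour schedule of many human iPSC models risks leakage that inflates permeability and makes the five drugs look alike.
2. Coat with 80 µg/mL collagen IV and 20 µg/mL fibronectin. Although brain endothelium secretes laminin-511, expect only about half the resistance on it, or less.
3. On day 0, seed 1 × 10⁶ strained cells/cm² in mouse brain endothelial medium with 5% serum, 5 ng/mL bFGF and 10 µM retinoic acid. Without retinoic acid, the barrier stays weak.
4. Fill the lower chamber with equal parts endothelial and astrocyte-conditioned media, plus bFGF, retinoic acid, 1.4 µM hydrocortisone and, at seeding only, 10 µM Y-27632. Keep the last two, as their separate contributions are unknown.
5. Change medium daily, maintaining retinoic acid, and record transendothelial electrical resistance: TEER = (resistance − blank resistance) × area. Expect under half the final value on day 3, so keep batches that start low.
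6. Assay on the plateau, usually 350–400 Ω·cm², within days 5–10. Use inserts reading at least 300 Ω·cm². That cutoff comes from antibody work, so verify it with a non-transported control of similar size to the drugs.
7. Calculate Papp = (dQ/dt)/(A × C₀) from receiver accumulation rate, area and donor concentration. Remove the filter's contribution using a cell-free insert: 1/Pe = 1/Papp − 1/Pblank. Sodium fluorescein Pe should be near 2 × 10⁻⁵ cm/min, while 10⁻³ indicates a leaky layer.
8. Confirm rankings in vivo, because the cells are partly epithelial in character. This guidance rests on one line in one laboratory, so give any new line a TEER time course first, with laminin-211 as an alternative coating. Do not apply it to human, primary or immortalized cells.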